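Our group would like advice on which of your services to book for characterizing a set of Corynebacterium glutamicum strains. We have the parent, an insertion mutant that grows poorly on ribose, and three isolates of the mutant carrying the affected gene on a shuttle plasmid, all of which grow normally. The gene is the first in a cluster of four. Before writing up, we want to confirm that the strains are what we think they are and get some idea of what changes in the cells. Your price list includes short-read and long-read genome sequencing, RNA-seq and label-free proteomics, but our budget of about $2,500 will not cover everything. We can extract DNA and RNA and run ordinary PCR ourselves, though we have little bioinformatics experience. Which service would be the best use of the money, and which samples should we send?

Book short-read genome sequencing for all five strains, then put the remainder toward a small RNA-seq experiment. Sequencing will confirm the background, locate the insertion, check the plasmid and reveal secondary mutations. At typical rates of $100 to $200 per genome, it should leave most of your budget, but get a quote that includes analysis.

Send about 1 µg of RNase-treated DNA per strain and request at least 50-fold coverage. Use a lysozyme step, since C. glutamicum is hard to lyse. Supply the plasmid and insertion maps, and ask for a list of differences from your own parent. Also run PCR with chromosomal primers lying outside the cloned fragment, to show that all three complemented isolates retain the insertion. Pair each with a vector primer too, to detect plasmid integration, which short reads can miss. Long reads are a better choice only if the insertion involves a repeated element or either test gives confusing junctions.

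For RNA-seq, send three independent cultures each of the parent, the mutant and one verified complemented isolate, ideally with empty vector in the first two so that all receive the same antibiotic. Grow them on glucose, shift to ribose in exponential phase and harvest after 30 to 60 minutes, which limits changes caused simply by prolonged slow growth. Stabilize the cells immediately, bead beat and treat with DNase. Ask for rRNA depletion, about 10 million stranded reads per sample and a finished differential expression table.

If nine libraries cost too much, sequence fewer genomes and keep the complemented strain and the replicates. Skip proteomics, which would add less for the money here.

The insertion could silence the other three genes, and even a replicating plasmid may recombine into the locus and restore them, possibly in all three isolates. How often is uncertain, so check those genes in the RNA-seq. If they stay silent despite normal growth, or were never affected, credit the first gene. If they return with the plasmid, you need a complemented in-frame deletion to identify the gene. Before paying for RNA-seq, make the empty-vector mutant and confirm that it still grows poorly on ribose, as reviewers will expect that control.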